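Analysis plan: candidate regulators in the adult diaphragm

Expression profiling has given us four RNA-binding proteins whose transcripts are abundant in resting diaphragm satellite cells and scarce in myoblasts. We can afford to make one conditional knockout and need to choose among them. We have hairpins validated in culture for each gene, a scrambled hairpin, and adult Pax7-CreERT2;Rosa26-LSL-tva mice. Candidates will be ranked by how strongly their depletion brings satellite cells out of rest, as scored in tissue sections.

Each hairpin will be delivered as concentrated RCASBP(A) by tail vein on three consecutive days, with no muscle injury. Although RCAS prefers dividing cells, repeated intravenous dosing can label enough TVA-expressing satellite cells in intact muscle to score a knockdown. Injuring the tissue to improve uptake would itself cause the activation we intend to rank.

**Pilot.** Evidence is thin, results vary between laboratories, and no required titer is established. We will first measure the labeled share of all Pax7+ cells in the diaphragm and use it to set dose and section number. Injected mice lacking TVA will define background. EdU given during dosing will show whether labeling favors dividing cells, since resting at harvest does not prove resting at infection.

**Procedure.**

1. Prepare separate targeting and scrambled stocks carrying CMV-mCherry and U6-shRNA.
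2. Give tamoxifen to induce TVA, and begin the three injections three days afterward.
3. Examine a subset at 72 hours. Fibers should be unlabeled, which supports reading later fiber label as fusion.
4. Collect the remaining mice three weeks after the final dose, and fix the tissue immediately.
5. Image mCherry and laminin with Pax7 or MyoD across whole cross-sections.

**Outcomes.** For each mouse, we will calculate the Pax7+ and MyoD+ fractions of mCherry+ single cells, along with this ratio:

Activation index = mCherry+ fibers ÷ mCherry+ single cells.

The index captures cells that have already fused and helps offset uneven infection. Total Pax7 counts will not determine rank, because they can hold steady during activation.

**Interpretation.** Labeled single cells in scrambled controls should be over 95% Pax7+ and under 5% MyoD+, and a few labeled fibers are acceptable. High control MyoD will prompt a search for damage. Candidates will be ranked by their increases in MyoD and the index. Rankings apply only to labeled cells, which may be a subpopulation, so the knockout will address the whole pool.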